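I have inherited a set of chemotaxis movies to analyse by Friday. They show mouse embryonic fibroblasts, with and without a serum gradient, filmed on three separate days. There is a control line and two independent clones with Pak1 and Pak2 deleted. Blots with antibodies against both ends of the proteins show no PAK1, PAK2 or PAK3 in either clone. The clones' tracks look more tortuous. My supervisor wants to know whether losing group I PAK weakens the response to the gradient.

Is there any reason not to take these tracks at face value? PAK experiments can mislead when the protein is present but catalytically inactive, as with kinase inhibitors or an overexpressed kinase-dead mutant. In fibroblasts, that inactive protein appears to gather as a scaffold and overdrive PI3K. The evidence varies among labs, so with those tools I would check phospho-AKT and cortactin rings in our cells, then see whether the defect outlasted PI3K inhibition.

These clones, however, have no detectable group I PAK, including truncated forms. There is no inactive protein to accumulate, and the question concerns loss of the protein. The ordinary comparison of knockout with control is right, and I do not need a PI3K inhibitor arm.

Here is my plan.

1. I will hide the genotype labels and apply the same tracking rules to every movie, excluding cells that divide, die or collide.
2. I will cut the tracks to one duration and use one frame interval, since both affect how straight a path looks.
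3. For each cell, I will divide net displacement by path length to get persistence.
4. For each line on each day, I will subtract mean persistence without the gradient from mean persistence with it. This separates the response to serum from any general tendency to meander.
5. I will compare each clone's response with that of the same day's control and report the difference with its uncertainty, treating days as the replicates.
6. I will analyse speed and alignment with the gradient separately, because a straight track can still point the wrong way.
7. I will check that the clones agree, since a defect in only one could be a clonal quirk.

If both respond less than the control, I will write that loss of group I PAK reduces gradient-induced persistence in these fibroblasts. That answers my supervisor's question, and it makes no claim about which of the protein's activities is responsible.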